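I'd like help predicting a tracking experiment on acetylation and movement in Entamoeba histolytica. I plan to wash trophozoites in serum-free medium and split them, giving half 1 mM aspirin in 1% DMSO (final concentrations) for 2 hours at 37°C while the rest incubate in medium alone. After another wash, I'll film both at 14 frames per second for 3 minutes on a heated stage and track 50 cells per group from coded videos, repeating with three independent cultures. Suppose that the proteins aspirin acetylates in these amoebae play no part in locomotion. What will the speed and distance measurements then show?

With acetylation irrelevant to locomotion, I need to ask what else separates the two groups. Serum withdrawal, washing, incubation time and the heated stage are shared, so their effects should cancel. The solvent does not automatically cancel, because only the aspirin group receives 1% DMSO.

That is about 140 mM, and DMSO can alter actin organization and cell movement, so I take it seriously. However, pronounced cytoskeletal effects generally need several percent, and milder effects tend to reverse on removal. DMSO crosses membranes quickly, so its osmotic effect is transient and it leaves the cells readily during washing. To change this result, it would need to cause a disturbance that outlasts the wash and the time taken to settle on the glass, and that is visible against the wide variation in trophozoite speed. I would expect any residual effect of 1% to be small, although this design cannot measure it separately.

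I also wonder about aspirin's actions other than acetylation, since it is an acid and releases salicylate. At 1 mM, it should shift the pH of buffered medium only slightly. Salicylate can uncouple mitochondrial respiration, but Entamoeba does not make its ATP by oxidative phosphorylation, and free drug is washed away before filming. I see little reason for lasting slowing by either route.

I therefore expect similar speeds and distances in the two groups, with broadly overlapping distributions and no substantial, consistent shift across the three cultures. Path length over 3 minutes is just mean speed multiplied by time, so those two measurements should agree. I would add 1% DMSO to the comparison group, since that makes any unexpected difference interpretable, but my prediction remains that the treated amoebae will move essentially normally.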